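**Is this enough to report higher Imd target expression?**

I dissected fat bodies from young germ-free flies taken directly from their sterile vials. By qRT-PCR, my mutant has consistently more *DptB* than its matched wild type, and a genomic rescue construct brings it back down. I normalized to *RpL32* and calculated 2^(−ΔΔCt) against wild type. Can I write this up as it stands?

Diptericin reports excess activity well when it is far from full induction. Trouble comes six hours after a strong *Providencia rettgeri* infection, when it can miss a lost inhibitor that *Attacin D* detects. Depending on the stimulus, shared Toll input can also conceal a repressor of Relish-only transcription.

Your flies were germ-free and unchallenged, so neither concern applies. Keep your analysis and report elevated basal expression. Readout performance is mixed across labs and deserves a local check, which your reproducible increase and rescue supply. Show both in the figure.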